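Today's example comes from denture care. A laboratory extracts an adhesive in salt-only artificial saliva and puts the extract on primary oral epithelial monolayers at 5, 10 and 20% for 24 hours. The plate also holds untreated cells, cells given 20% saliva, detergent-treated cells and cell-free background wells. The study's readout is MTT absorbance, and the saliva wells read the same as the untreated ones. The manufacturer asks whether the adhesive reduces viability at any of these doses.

These numbers arise because metabolically active cells reduce MTT to a purple formazan. Fewer active cells make less colour, so absorbance serves as an index of viability.

Now, when would the saliva itself worry us? It would if we were measuring inflammation. A simple salt recipe can make these monolayers release many times their usual IL-8 while their MTT signal stays put. For cytokine work, you would have to select the recipe, percentage and model from blank responses.

But look at what is being measured here. The endpoint is viability, for which this vehicle is acceptable, and the wells with the most saliva match the untreated cells. We can do the ordinary calculation.

Subtract the cell-free background, divide each treated reading by the corrected untreated mean, and multiply by 100. Check that the detergent gave the expected loss of signal. Then plot percentage viability against dose, with the variation between independent runs. If it falls reproducibly, tell the manufacturer that the adhesive extract reduces viability under these conditions.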